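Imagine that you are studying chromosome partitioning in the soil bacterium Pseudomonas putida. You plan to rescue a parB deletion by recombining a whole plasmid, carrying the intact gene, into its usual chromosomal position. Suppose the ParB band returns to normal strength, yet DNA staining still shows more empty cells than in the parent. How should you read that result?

You cannot yet blame a second mutation, because a band shows abundance without proving function. In Pseudomonas aeruginosa, such an integrant can stay defective despite normal-looking Par levels, whereas restoring the locus corrects segregation and motility. That failure is one unexplained, unquantified observation, so in your species it is only a risk.

Check it by selecting the second crossover and confirming a wild-type locus by PCR and sequencing. Count anucleate cells in parent, mutant, integrant and revertant, in matching medium and growth phase. Search elsewhere in the genome only if the revertant stays defective.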